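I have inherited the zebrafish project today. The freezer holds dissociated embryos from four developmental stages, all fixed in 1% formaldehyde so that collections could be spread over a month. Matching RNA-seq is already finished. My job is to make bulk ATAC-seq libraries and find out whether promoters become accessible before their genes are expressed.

I need to see promoters that are only beginning to open, so their contrast with background matters most. The fixative changes how I get that contrast. Native nuclei give better transcription start site (TSS) enrichment when tagmented at 37 °C, but fixed ones score roughly half as high again at 55 °C. I will therefore plan on 30 minutes at 55 °C, unshaken, before reversing the crosslinks.

That expectation rests on one human cell line, and fish embryos might differ. I will first split one stage between both temperatures. For each half, I will divide peak aggregate TSS coverage by coverage 2 kb away, and read that alongside the mitochondrial share and the share of nuclear reads in pooled peaks. Reads in peaks alone could miss the improvement.

Heat should cost me a little enhancer coverage and extra mitochondrial reads. If half the reads are mitochondrial, I must order at least twice my nuclear target. All four stages will then get the same temperature, or I could mistake a handling difference for development.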